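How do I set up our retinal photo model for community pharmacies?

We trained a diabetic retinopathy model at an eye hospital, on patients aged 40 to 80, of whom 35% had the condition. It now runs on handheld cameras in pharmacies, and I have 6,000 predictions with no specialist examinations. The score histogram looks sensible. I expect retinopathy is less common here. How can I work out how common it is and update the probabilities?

The usual move is to run expectation-maximisation (EM) on the predictions, or invert the hospital confusion matrix, and both treat any change in scores as a change in prevalence. They require affected and unaffected eyes each to look as they did at the hospital. Handheld cameras and milder disease can easily break that. If the groups' mean scores are 0.4 apart, a camera effect of just 0.04 imitates ten points of prevalence. A sensible histogram won't rule this out. You need examinations, which makes step 2 the one that matters most.

1. Keep to ages 40 to 80. The model may rank other people poorly, and no prevalence correction fixes ranking.

2. Have a specialist examine a random sample of your eligible customers, chosen without regard to score. The fraction affected is π. For a 95% margin d, you need n = 3.84π(1 − π)/d². Guessing 20% and wanting ±5 points gives about 250 people.

3. Until then, label the outputs uncalibrated. Their mean is a rough guess that is drawn towards 35%. Try several plausible prevalences and see whether referrals change. EM can supply one scenario, but bootstrapping it won't expose a camera bias.

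4. Once you have π, multiply each prediction's odds, p/(1 − p), by [π/(1 − π)]/(0.35/0.65). Convert back with odds/(1 + odds).

5. Compare calibration plots and deviance for the old and new probabilities, ideally in examined people you didn't use to estimate π. Improvement isn't guaranteed. If calibration is still off, fit a logistic regression of diagnosis on the original log odds, or retrain.

6. Pick the referral cutoff from local sensitivity and specificity, and refresh π when your clientele changes.

I can't tell you how far off EM would be with your cameras, or in which direction. Comparing it with the examined sample will give you an idea.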